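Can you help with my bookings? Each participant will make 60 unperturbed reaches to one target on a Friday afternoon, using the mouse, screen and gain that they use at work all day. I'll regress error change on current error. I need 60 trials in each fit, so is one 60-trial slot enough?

That depends on whether the series mixes two kinds of behaviour, since one can drown out the other, as persistent leaf curling hides a plant's reduced yellowing in a combined disease score. In reaching, it happens when people must first learn a mapping. Their large, one-sided early errors depress the rate, and only the later steady state should be fitted.

Your participants, however, already use this exact mapping all day. There is no new gain to acquire, and so no learning phase to set aside.

Book one slot each. Fit all 60 trials with an intercept, and report minus the slope, with its confidence interval, as each person's adaptation index.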